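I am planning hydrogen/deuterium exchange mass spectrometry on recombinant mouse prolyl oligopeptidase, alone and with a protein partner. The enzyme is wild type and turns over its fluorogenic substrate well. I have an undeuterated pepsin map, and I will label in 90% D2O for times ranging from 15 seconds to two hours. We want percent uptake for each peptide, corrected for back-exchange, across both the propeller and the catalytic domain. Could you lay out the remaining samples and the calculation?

The sample that needs most care is the fully deuterated control. Make it twice, with and without an active-site inhibitor.

Your enzyme can cut itself during the customary soak in 6 M guanidine, despite its preference for short substrates. Possibly the first molecules to unfold are attacked by those still working. Peptides containing proline or alanine then vanish from the control and cannot be individually corrected. No change to the quench or pepsin step restores them.

1. Saturate one aliquot of folded enzyme with a tight-binding inhibitor before it meets any denaturant. For a subnanomolar covalent compound, start with a 13-fold molar excess for 30 minutes at 25 °C. Confirm inhibition with your fluorogenic assay.
2. Give a second aliquot solvent alone. A covalent inhibitor can hide the catalytic peptide at its usual mass, so this tube supplies that value if the peptide survives.
3. Dilute both into deuterated buffer with reductant and 6 M deuterated guanidine, at a final 90% deuterium. Leave them for about three hours at 25 °C.
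4. Quench and analyze them exactly like your time points, for example at pH 2.5 with 2 M guanidine and 20 mM DTT.
5. Compare their peptide intensities with your map. Losses that contain proline or alanine and are rescued by inhibitor indicate self-cleavage. Losses in both tubes suggest incomplete inhibition, aggregation or altered digestion. Shared peptides should have matching centroids. To find the new termini, search an undeuterated mock control without cleavage restrictions.
6. Calculate percent uptake as 100 × (m − m0)/(mFD − m0), using the labeled (m), undeuterated (m0) and fully deuterated (mFD) centroids. Take mFD from the inhibited tube for vulnerable peptides. Where neither control is usable, report uncorrected uptake, which still lets you compare the two states.

The evidence is qualitative and limited to one enzyme. The mechanism, extent of loss and required dose are unsettled, so let your two tubes show what happens.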